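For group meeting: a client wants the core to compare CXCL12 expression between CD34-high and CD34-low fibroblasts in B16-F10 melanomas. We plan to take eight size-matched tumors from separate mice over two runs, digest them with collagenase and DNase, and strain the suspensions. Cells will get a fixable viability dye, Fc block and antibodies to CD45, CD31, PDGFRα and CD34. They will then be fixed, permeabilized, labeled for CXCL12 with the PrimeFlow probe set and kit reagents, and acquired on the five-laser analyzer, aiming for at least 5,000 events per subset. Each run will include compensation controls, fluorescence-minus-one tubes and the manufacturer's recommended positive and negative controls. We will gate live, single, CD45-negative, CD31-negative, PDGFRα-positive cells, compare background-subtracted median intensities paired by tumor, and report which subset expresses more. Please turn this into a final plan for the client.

Our target of 5,000 events per subset may be much harder to reach than it looks. B16-F10 tumors are mostly melanoma cells with little stroma, and fibroblasts could be well under 1% of the digest. Suppose they are 0.3%, the smaller CD34 subset is a fifth of them, and 40% of cells survive the PrimeFlow washes and gating. A tube starting with five million cells then yields about 1,200 events in that subset. Those figures are guesses, but we would need over twenty million cells per tumor before controls, and acquiring for longer cannot recover cells we never loaded.

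Would fewer events still do? A thousand can give a sound median, but a poorer digest might leave a hundred or two, where stray autofluorescent melanoma cells could shift the result. Depleting CD45 cells would help little because the tumor cells remain. Selecting for PDGFRα would help much more, and a whole tumor should supply tens of millions of cells to start from.

Different autofluorescence between the subsets could mimic an expression difference, but our fluorescence-minus-one tubes let us subtract background within each gate. Pairing by tumor largely absorbs differences between runs, and the positive control will expose failed hybridization. None of that calls for more controls, whereas we would discover a cell shortage only after spending half the tumors.

We'll therefore tell the client that one extra tumor goes through the complete protocol first, to count final events in each subset. If both reach 5,000, we run the eight as written. If either falls short, we add magnetic PDGFRα enrichment of each whole digest before fixation, using a clone that does not block our staining antibody. The report will give the paired difference in CXCL12 mRNA signal between the subsets.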